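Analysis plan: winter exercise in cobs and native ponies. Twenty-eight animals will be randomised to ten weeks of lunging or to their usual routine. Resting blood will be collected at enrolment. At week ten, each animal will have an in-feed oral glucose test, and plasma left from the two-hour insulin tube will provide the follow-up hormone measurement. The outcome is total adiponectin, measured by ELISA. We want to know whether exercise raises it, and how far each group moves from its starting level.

The enrolment and week-ten samples will be compared as collected. Pairing a resting sample with one taken two hours after a glucose meal would be a problem for high molecular weight (HMW) adiponectin. Across horses and ponies, its median is roughly 20–50% higher at that point, which can pass for a benefit of treatment. Our outcome is total adiponectin, which shows no detectable change over those two hours, so the leftover plasma is a reasonable sample.

Both samples from each animal will be assayed in duplicate on the same plate, with the two groups balanced across plates. The analyst will be blind to allocation.

We will regress log week-ten concentration on group and log enrolment concentration. The exercise effect will be reported as a ratio of geometric means with its 95% confidence interval. Change from enrolment will also be summarised within each group.

No additional venepuncture or adjustment for the meal is needed. The two-hour tube will supply both insulin and total adiponectin.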